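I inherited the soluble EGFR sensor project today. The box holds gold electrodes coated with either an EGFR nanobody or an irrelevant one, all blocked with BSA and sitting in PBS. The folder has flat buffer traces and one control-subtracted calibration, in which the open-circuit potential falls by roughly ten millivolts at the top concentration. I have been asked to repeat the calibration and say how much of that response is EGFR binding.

My first instinct is to cycle blanks until everything is steady, then subtract again. But blanks contain no protein, and protein contact can push a BSA-blocked control upward even when nothing stays bound. A retained-mass measurement would miss that too. A rising control would produce the same falling difference as real binding, so I need the two traces separately.

I'll put both electrode types into 10 nM lysozyme in 1× PBS overnight at 4 °C, leaving spare controls in plain PBS. Tomorrow they get a PBS rinse, 15 minutes in blank buffer at room temperature, and a rinse and baseline in 0.001× PBS. Each standard gets 15 minutes at physiological salt before that same rinse and reading.

Both sets of controls will see the whole EGFR range and EGFR-free matrix, which will size the artifact here. I want conditioned controls within blank noise, and sensors that still track EGFR while ignoring unrelated proteins. The mechanism is unknown and the evidence is slim, so I'll only attribute the response to binding once those checks pass.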